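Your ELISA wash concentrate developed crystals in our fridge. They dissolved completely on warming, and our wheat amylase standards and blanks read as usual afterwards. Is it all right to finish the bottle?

Yes, go ahead and finish it. Salts commonly crystallise out of concentrated wash buffer in the cold, and redissolving them restores the original composition. Your normal standards and blanks confirm that it's working.

If crystals return, warm the whole bottle to room temperature, or in a water bath at up to 37 °C, and mix gently until clear before measuring any out. Pouring liquid off the crystals changes the strength of both what you take and what remains. Let the diluted buffer reach room temperature before washing plates.

If the label allows, store the concentrate at room temperature to save warming it each time. Use it until its expiry date, unless you see growth or cloudiness that warming won't clear.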